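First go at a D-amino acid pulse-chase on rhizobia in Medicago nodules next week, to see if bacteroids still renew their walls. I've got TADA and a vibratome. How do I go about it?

I'd label live nodule slices, and use the first run to establish that bacteroids take up TADA, since it must cross both plant and symbiosome membranes. Treat these as starting conditions.

1. Embed pink nodules, three to four weeks after inoculation, in 5% low-melting agarose. Cut 100 µm longitudinal sections in cool buffer.
2. Pulse with 0.5 mM TADA for two hours in the dark at room temperature, in buffered plant medium with about 2% sucrose.
3. Wash three times for five minutes, take time zero, then chase other slices for two and six hours. Slice health makes longer chases doubtful.
4. Fix in 4% formaldehyde for 30 minutes, wash well and counterstain with SYTO 9.
5. Image intact cells below the cut face at fixed settings, scoring infection and fixation zones separately.

Include unlabelled slices for autofluorescence, prefixed slices for sticking and cultured rhizobia as a positive control.

If mature bacteroids stay dark, label freshly isolated ones. Signal there suggests an access problem in the slices. If they do label, remember that TADA reports transpeptidase exchange, which can occur without new wall synthesis, so loss during the chase is only suggestive of renewal. Practise cutting spare nodules this week, blotting them before embedding so they don't pop out.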